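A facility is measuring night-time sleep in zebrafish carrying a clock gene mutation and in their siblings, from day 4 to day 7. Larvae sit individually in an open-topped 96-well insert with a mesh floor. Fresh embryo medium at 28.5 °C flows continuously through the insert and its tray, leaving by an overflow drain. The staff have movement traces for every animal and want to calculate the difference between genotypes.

A movement trace reflects both genotype and surroundings, so first ask whether the housing imposes a daily cycle of its own.

Salt concentration equals the amount of salt divided by the water volume. In an isolated open well, the amount is fixed while the volume shrinks. Losing a fraction f therefore multiplies concentration by 1/(1 − f), until a refill suddenly resets it. This is the reason to close ordinary plates with optical film for long recordings and omit wells containing bubbles.

Here, fresh medium passes through every well. The overflow fixes the volume, and the flow carries salt away along with water. With inflow Q and evaporation rate E, the steady concentration is the supply concentration multiplied by Q/(Q − E). Because flow far exceeds evaporation, that factor is essentially one. There is no salinity cycle for film to prevent.

The open-top recordings can thus be analyzed normally. Verify detections against day and night video, identify inactive stretches of at least sixty seconds, sum their durations per larva per night, and compare the genotypes.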